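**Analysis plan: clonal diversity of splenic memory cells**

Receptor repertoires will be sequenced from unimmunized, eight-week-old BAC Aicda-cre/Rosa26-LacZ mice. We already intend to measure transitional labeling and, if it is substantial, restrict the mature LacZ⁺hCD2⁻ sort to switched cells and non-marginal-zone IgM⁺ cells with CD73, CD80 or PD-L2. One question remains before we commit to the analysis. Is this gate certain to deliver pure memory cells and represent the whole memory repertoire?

No, neither its purity nor its recovery has been established. The reason for using it is firm, however. Labeling in this line begins before maturity, and young unimmunized animals have about the same labeled fraction among splenic T2 cells as among mature B cells. LacZ by itself therefore cannot demonstrate memory, and adding surface markers is the sensible first remedy.

Other labs' results are mixed, so our preliminary check stays in the plan. It will use about three matched mice and a Cre-negative littermate. Near-absent T2 labeling with well-labeled germinal centers would permit the broader gate.

To assess the narrower sort, we will compare JH4 intron mutations per base with those of unlabeled and LacZ⁺hCD2⁺ cells. An excess over unlabeled cells will support enrichment. We will not calculate purity from it, because even cells currently expressing Aicda can be mostly free of mutations.

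If T2 labeling is substantial, we will use the restricted gate, tolerate the loss of some memory clones, and report diversity for that marker-defined population.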